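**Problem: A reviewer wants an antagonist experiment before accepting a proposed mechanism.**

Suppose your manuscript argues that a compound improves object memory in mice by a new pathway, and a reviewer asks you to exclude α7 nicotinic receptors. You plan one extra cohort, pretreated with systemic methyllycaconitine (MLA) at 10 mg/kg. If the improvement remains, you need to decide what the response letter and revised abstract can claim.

**Diagnosis:** Excluding α7 requires evidence that the blocker worked in your animals. Citing MLA's in vitro potency won't supply it. On limited evidence, your dose appears to leave about five sixths of mouse brain α7 receptors unoccupied, probably because little enters the brain. An α7-mediated improvement could therefore survive.

**Action:**

1. Test the regimen yourself, as MLA outcomes vary from lab to lab. Using the manuscript's task and your planned route and timing, give a recognized selective α7 agonist with and without MLA, beside a vehicle group.
2. If the agonist keeps its benefit over vehicle under MLA, draw no mechanistic conclusion from your compound's persistence.
3. For the new cohort, consider a blocker chosen by measured brain occupancy. NS-6740 at 10 mg/kg subcutaneously occupies almost every brain α7 receptor. One schedule places it 10 minutes before the agonist and 40 minutes before training. Confirm that it transfers to your conditions, and add a blocker-only group.

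**Wording:** Unless you have verified blockade, tell the reviewer that the experiment was inconclusive, retain α7 in the discussion, and leave "α7-independent" out of the abstract.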